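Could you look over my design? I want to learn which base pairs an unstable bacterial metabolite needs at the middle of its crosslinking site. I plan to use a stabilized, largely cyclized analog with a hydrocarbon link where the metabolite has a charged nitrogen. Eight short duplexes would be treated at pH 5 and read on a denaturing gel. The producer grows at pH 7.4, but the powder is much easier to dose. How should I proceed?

A crosslink band records the preference of the molecule in the tube under that tube's conditions, and an analog can favor what its parent rejects. Bacterial colibactin at pH 7.4 scarcely crosslinks sites with two central GC pairs, whereas a mostly cyclized, methylene-linked analog does so robustly at pH 5. If colibactin's charged nitrogen steers it toward AT, as seems likely, your analog has lost just the sort of group you want to study.

Use the producer to identify one accepted and one rejected single-site duplex, with an isogenic nonproducer as the control. Then treat that pair with the analog, both at pH 5 and in the producer's medium, alongside vehicle. Keep exposures below saturation so that differences remain visible. Calculate 100 × crosslinked / (crosslinked + uncrosslinked) from the band intensities, and ask which site wins for each agent.

When the winners agree, go on to central, reacting and flanking substitutions and map the attacked bases, which also catches adducts confined to one strand. Until all of that matches, run your eight duplexes with the producer.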